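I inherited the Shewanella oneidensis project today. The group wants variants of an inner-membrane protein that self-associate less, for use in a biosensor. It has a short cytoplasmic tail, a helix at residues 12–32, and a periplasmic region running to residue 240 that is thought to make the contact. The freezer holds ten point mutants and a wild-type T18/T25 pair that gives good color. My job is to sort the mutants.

I could drop the mutations into the existing pair, but those plasmids encode the anchored protein. Everything might come up blue, including the variants we want. Confinement to the membrane might saturate the reporter, or host proteins might hold the fusions together. Whatever the reason, my main screen should use the periplasmic region alone, expressed in the cytoplasm.

First I need to check that it can fold there. If it needs periplasmic disulfides or a cofactor, or if the helix actually drives pairing, this plan is unsuitable.

Assuming it passes, I'll clone residues 31–240 with no signal peptide. I won't trim further, because the stretch beside the membrane could be the interface. T18 and T25 go on the N-terminal end, and each mutation goes into both. I'll make the anchored set too, for comparison and for any membrane partners we test later.

Wild type comes first. I'll spot it with empty-vector controls on 40 µg/mL X-gal and 100 µM IPTG, overnight at 30°C. If it stays white, I switch to crosslinking the intact protein. If it is strongly blue, I run the mutants next to it. Pale ones get an immunoblot so that I don't mistake degradation for weak binding. A blue anchored counterpart won't take a mutant off my list.

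I can't assume this transfers to our protein, since the evidence behind it is slim. I'll check both pale and blue mutants in a cysteine-free, full-length background, adding one interface cysteine within about 8 Å of its counterpart. A distant cysteine will be my negative control. After confirming that these variants keep their phenotypes, I'll give cells 200 µM bismaleimidoethane for 15 minutes on ice, quench, and compare dimer bands against wild type. A fainter band could reflect either separation or a changed shape.

Finally, I'll assay activity separately, because looser association could turn the protein up or down.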